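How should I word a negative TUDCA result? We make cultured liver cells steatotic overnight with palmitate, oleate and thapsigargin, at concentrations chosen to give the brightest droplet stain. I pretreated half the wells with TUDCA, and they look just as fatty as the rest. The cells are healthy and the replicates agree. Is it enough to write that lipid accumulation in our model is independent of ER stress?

In a cocktail tuned for brightness, half or more of the lipid signal can come from fatty acids alone. Such loads can also conceal TUDCA rescue entirely, so that sentence is premature.

Keep oleate fixed and repeat at 0, 50, 100 and 200 µM palmitate. At each concentration, include wells with and without thapsigargin, each with and without TUDCA. Subtract the matching fatty-acid-only value to see what thapsigargin adds, then ask how much of that TUDCA removes. Judge mainly at 0 and 50 µM, after checking that thapsigargin clearly raises lipid there in your cells.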